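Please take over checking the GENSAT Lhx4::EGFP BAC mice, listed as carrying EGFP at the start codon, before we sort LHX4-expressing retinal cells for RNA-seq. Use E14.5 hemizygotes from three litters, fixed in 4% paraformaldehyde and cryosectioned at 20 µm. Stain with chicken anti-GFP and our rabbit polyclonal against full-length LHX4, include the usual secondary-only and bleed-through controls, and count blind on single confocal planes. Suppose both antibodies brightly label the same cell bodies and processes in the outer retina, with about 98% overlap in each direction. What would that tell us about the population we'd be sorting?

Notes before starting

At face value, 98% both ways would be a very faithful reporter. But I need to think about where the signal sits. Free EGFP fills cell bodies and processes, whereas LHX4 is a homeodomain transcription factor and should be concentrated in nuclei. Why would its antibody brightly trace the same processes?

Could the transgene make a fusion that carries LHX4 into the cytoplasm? The listing implies that it shouldn't, but that describes the design, and I haven't seen the actual sequence. Even a short stretch of LHX4 left in frame could spread through the cell with EGFP and bind a polyclonal raised against the whole protein. That would explain the processes and give near-perfect agreement whichever cells express the BAC. Secondary-only and bleed-through controls would both look clean.

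I'd therefore treat the 98% as probably circular, leaving the sorted population's identity unestablished. I'll stain transgenic and nontransgenic littermates with anti-LHX4 alone, and sequence the transgene junction. Process staining confined to transgenics, together with retained LHX4 codons, would point strongly to a recognised fusion. The line could still be usable, but we'd sort only once GFP agrees with in situ probes against Lhx4 sequence absent from the reporter transcript.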